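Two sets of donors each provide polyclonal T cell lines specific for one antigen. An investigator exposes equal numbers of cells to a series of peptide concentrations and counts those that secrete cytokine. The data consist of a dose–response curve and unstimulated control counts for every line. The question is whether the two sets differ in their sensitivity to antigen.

Counts sum over clones. With a sensitive fraction f, the scaled response at concentration C is fC/(C + K1) + (1 − f)C/(C + K2), where midpoint K1 lies far below K2. For small f, the half-maximal dose stays near K2, hiding the minority. At low doses, however, the response approaches C[f/K1 + (1 − f)/K2], which that minority can dominate.

Therefore, titrate five logs below the overall midpoint, typically to 10 pM, and compare the lowest doses giving twice background before subtraction. Larger responses also cross this threshold at lower doses, so confirm comparable backgrounds and that tails persist after scaling to each maximum.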